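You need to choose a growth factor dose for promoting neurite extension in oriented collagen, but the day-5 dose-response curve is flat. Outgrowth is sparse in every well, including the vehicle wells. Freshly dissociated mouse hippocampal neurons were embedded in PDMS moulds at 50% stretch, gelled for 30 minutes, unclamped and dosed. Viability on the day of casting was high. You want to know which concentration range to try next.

**Suspect the casting before changing the doses.** Unclamping collagen after it has set can kill most embedded neurons within three days. Rounded cells are vulnerable too, and a same-day stain misses the loss. A curve from these gels may say nothing about your growth factor.

**Confirm the problem.** Run live/dead staining and a metabolic assay at day 3 or later against unstretched gels. Look for surface wrinkles and buckled fibrils, which suggest late release. This check matters because the evidence is qualitative and limited to one neuron type at 50% stretch.

**Recast with an earlier release.** Load ice-cold collagen and cells, wait about five minutes at room temperature, and unclamp while the mixture is still partly liquid. Then gel for 30 minutes at 37 °C and add medium. Use labelled collagen to find the earliest hold that aligns your batch. A 30–40% stretch suffices, but reducing strain is no proven substitute for releasing early.

**Repeat the original dose range.** Choose a concentration only once vehicle gels show aligned neurites and survival comparable to unstretched controls.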